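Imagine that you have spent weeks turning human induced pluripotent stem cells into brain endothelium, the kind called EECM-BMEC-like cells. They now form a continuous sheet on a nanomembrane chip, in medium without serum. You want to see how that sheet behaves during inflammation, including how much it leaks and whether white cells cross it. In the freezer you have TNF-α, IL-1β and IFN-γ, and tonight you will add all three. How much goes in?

Most people borrow 1 to 10 ng/ml from other endothelial cultures, and that can be a hundredfold too much or worse. These cells activate at about 10 picograms per millilitre of each cytokine. At 25, most barriers give way, and by 50 to 100, cells are disappearing. Tomorrow you could be studying holes.

So you climb from below. Set up 0, 1, 10, 25, 50 and 100 pg/ml in your real medium, for your real exposure, typically 16 to 20 hours on the apical side.

In the morning, go to the phase contrast microscope before doing anything else. Search the whole membrane. Are there gaps, and are they bigger than a cell? Write it down now, because after fixation you will be tempted to blame your pipetting.

Your eyes will miss some leaks, so let lucifer yellow cross for an hour. Multiply the concentration you collect by its volume, then divide by input concentration, time and membrane area. That is Ps. Do the same with a coated chip lacking cells to get Pm. One over Ps minus one over Pm equals one over Pe, where Pe is the endothelial permeability.

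Now label each chip, working in thousandths of a centimetre per minute. Controls should land near 0.4. Up to 0.6 is tight, from there to 1.5 is leaky, and beyond that is disrupted. A chip too wrecked to test still gets reported.

Confirm activation by comparing ICAM-1 with that day's untreated cells, and count nuclei too. Then choose, starting near 10 for white cell traffic, since big gaps may drain your chemokine gradient, or near 25 for breakdown.

Always stimulate the same side, and do not expect pericytes to rescue a high dose. Remember also that these figures describe one line on one platform. A new line, serum, flow or a lone cytokine means climbing again.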